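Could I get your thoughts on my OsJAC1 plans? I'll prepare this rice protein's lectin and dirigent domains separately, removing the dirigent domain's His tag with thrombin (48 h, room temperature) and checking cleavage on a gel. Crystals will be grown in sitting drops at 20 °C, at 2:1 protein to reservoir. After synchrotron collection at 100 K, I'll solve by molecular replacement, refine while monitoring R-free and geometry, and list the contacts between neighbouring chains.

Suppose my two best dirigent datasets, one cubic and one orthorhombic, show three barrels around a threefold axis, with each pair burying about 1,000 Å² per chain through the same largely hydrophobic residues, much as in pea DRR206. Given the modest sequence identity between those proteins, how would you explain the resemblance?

I'd read the resemblance as a conserved dirigent trimer, most likely inherited from a common ancestor. Folds and assembly modes routinely outlast sequence similarity. Many substitutions are tolerated as long as the barrel keeps its shape and the contacting faces stay complementary and hydrophobic, so modest identity with DRR206 is quite compatible with the same architecture.

Could the lattice be arranging the barrels for you? With only the cubic form I might wonder, since cubic symmetry contains threefold axes. But an orthorhombic crystal has no crystallographic threefold, and you still get three barrels meeting through the same residues. For packing to explain that, two different lattices would have to create the same accidental contact, which would also have to match the pea protein's. That seems very unlikely.

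The interface itself points the same way. Each chain has two neighbours, so it buries roughly 2,000 Å² in a closed, largely hydrophobic ring, whereas ordinary packing contacts tend to be more polar and cover a few hundred square ångströms each. Packing might nudge a surface loop, but it wouldn't account for this assembly.

So I'd describe the isolated OsJAC1 dirigent domain as a DRR206-like homotrimer. To show why they look alike, superpose the whole trimers and mark the interface residues on a structure-based alignment. I'd expect hydrophobic character to be retained at equivalent positions, even where the amino acids differ.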